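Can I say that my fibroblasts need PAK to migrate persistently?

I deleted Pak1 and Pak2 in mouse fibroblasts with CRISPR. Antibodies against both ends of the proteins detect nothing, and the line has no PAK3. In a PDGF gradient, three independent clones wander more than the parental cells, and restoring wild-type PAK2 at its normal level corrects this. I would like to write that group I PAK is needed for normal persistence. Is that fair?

Best answer: The usual approach reads a defect as lost function, which can mislead with PAK kinase inhibitors or kinase-dead mutants. In fibroblasts, inactive PAK appears to accumulate as a scaffold and drive excess PI3K signalling. Labs differ on this, so anyone using those tools should check phospho-AKT and cortactin rings and try PI3K co-inhibition.

Your knockouts, however, contain no group I PAK to accumulate. Compare parental, knockout and restored cells as usual, and keep your sentence. It claims a need for the protein, which your deletion and add-back support.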